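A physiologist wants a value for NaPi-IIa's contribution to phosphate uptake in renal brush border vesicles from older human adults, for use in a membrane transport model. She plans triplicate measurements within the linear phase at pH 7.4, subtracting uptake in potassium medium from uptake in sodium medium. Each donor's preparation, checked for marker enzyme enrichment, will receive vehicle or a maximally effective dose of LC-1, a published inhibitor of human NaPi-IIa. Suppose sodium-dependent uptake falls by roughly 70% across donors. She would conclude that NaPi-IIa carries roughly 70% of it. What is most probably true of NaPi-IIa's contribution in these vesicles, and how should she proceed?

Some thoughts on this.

Is the uptake measurement sound? I think so. Linear phase sampling limits gradient collapse. The potassium subtraction removes sodium-independent uptake and most binding. Pairing within donors controls for preparation quality.

What does the 70% measure, then? It is each transporter's share multiplied by the fraction blocked, summed over transporters. It equals the NaPi-IIa share if that protein is fully blocked and the others are spared. A maximally effective dose guarantees neither. I don't have a selectivity profile for LC-1 that I can vouch for.

How much selectivity would she need? With simple binding, 95% block takes about twenty times the half-inhibitory concentration. A relative that is ten times less sensitive would be about two-thirds blocked at that dose. Holding it near 5% requires roughly four hundredfold selectivity. That is a lot to assume against NaPi-IIc, a close relative in the same membrane.

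Is there enough NaPi-IIc to matter? In adult mice it is minor, which makes 70% look comfortably familiar. But humans lacking it waste phosphate, and this can persist in adulthood. I would not assume it vanishes in older donors. Suppose NaPi-IIa carries 45% and NaPi-IIc carries 40%. The blocks above would remove about 43 and 27 points. That also gives 70%.

Could the error run the other way? Yes, if inhibition plateaus well short of complete. At a saturating dose, though, I think spillover is the larger risk.

My reading is that NaPi-IIa probably carries less than 70%, with NaPi-IIc supplying part of the inhibited flux. I am moderately confident of the direction and cannot fix the size. She should measure LC-1 dose responses on human NaPi-IIa and NaPi-IIc expressed separately, under her assay conditions. She can then fit a vesicle titration with those curves, or switch to a verified selective inhibitor if they overlap. Until then, the model should call the 70% LC-1-sensitive uptake.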